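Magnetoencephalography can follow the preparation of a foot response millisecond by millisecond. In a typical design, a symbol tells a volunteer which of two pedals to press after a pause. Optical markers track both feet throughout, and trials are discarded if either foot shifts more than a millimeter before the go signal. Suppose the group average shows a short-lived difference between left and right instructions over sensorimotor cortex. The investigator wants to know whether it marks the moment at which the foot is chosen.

A rejection limit caps the size of a movement without making the conditions alike. A volunteer may lift the cued foot a fraction of a millimeter on most trials, and both the command and the resulting sensation will survive averaging.

Examine the feet before interpreting the brain signal. Express each marker's position relative to its value before the symbol, since a later reference can conceal an early twitch. Using only retained trials, train a linear discriminant classifier to predict the instructed foot from these positions, in windows spanning the symbol and the pause. Score it on held-out trials, then repeat with shuffled labels to establish chance. Do this for each volunteer, because pooling can blur individual habits. Plot each foot's trace beside that person's neural time course.

The deciding question is whether the brief difference appears in people whose feet reveal nothing about the instruction. If it does, tracked movement is an unlikely explanation, although excluding muscle tensing requires electromyography. If it appears only in people with informative motion, call it possibly movement-related. That association alone does not establish cause.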